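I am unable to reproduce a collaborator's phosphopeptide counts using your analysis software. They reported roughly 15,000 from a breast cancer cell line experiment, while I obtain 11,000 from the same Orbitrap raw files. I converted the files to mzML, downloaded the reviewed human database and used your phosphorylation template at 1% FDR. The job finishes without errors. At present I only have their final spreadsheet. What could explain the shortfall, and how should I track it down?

The likeliest explanation is that you are counting different things. Check whether their rows are spectrum matches, charge states, modified peptides or sites, then reduce both lists to unique modified sequences, with decoys removed and the same localization cutoff.

If the gap survives, their spreadsheet can suggest why. Isoform or unreviewed accessions indicate a larger database, extra modifications or missed cleavages indicate broader settings, and intensities without spectra suggest match between runs. Their 1% FDR may also apply at a different level. With HCD at around 35 normalized collision energy or above, most phosphates fall off, so searching phosphate only as labile mass offsets in MSFragger could explain part of their lead. Change one setting at a time on a single file.

If their extra peptides look ordinary, check that your mzML files are centroided and retain every MS2 scan.

Meanwhile, request their parameter file, FASTA and software version. If those still give different counts, send us both logs.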